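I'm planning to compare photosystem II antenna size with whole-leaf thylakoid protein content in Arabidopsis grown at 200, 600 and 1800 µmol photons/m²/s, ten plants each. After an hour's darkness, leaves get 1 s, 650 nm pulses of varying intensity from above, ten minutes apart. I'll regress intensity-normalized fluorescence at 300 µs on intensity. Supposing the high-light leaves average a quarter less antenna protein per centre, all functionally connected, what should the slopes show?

At 300 µs, fluorescence mainly reflects how many centres have closed, which depends on intensity multiplied by absorption cross-section. After you divide by intensity, the slope therefore tracks functional antenna size, provided you fit the linear range before closure starts to saturate.

Your 650 nm light does favour the upper cell layers, whose chloroplasts can have smaller antennae than the whole-leaf average. However, that bias has the same direction in every group. To erase the difference, nearly all the antenna loss would have to occur in the deeper cells. That is unlikely in fairly thin Arabidopsis leaves, where the upper cells experience the ninefold range of growth light directly and contribute much of the extracted protein. Thicker high-light leaves might shift the ratio a little, but should not change the ranking.

The slope also scales with variable fluorescence yield, so differences in leaf optics or lingering photoinhibition could affect it. An hour's darkness relaxes most quenching, but check Fv/Fm, and divide the slopes by intensity-normalized variable fluorescence from a saturating pulse if amplitudes differ between groups.

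You should see the steepest slopes at 200, intermediate ones at 600 and the shallowest at 1800 µmol photons/m²/s. As a rough estimate, the high-light slope should be 20 to 25% below the low-light one. The unchanged core chlorophyll makes the fall slightly smaller than the protein loss, although 650 nm favours chlorophyll b in the peripheral antenna and keeps the two close.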